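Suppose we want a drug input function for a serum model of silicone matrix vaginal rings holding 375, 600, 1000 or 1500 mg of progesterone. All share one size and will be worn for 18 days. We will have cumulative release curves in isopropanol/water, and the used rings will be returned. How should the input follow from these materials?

Such rings give up nearly the same amount of progesterone during wear across this range, while their release in isopropanol/water roughly triples. One shared conversion factor would preserve that threefold spread, so each loading needs its own.

Start with mass balance. Drug released during wear is M = L − R, where L is loading and R is the mean residue assayed in used rings.

Next describe each solvent curve as a burst P0, a fast pool A and a slow pool B = L − P0 − A:

P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)).

Saturation of the scant vaginal fluid probably explains the slower release in the body, but the algebra needs no mechanism. Keep the pools, divide both rates by (1 + γ), and require agreement at day 18, with rates per day:

M = P0 + A(1 − exp(−18α/(1 + γ))) + B(1 − exp(−18β/(1 + γ))).

The right side falls steadily as γ grows, so M fixes a single value. Solve separately for each loading, and use each slowed curve as that ring's input.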